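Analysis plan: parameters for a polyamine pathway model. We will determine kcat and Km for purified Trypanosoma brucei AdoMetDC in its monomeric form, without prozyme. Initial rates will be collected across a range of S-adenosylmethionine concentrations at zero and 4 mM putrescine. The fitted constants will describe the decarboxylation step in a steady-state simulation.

Rates are conventionally recorded as soon as enzyme, activator and substrate meet, but here that could build too weak a putrescine effect into the model. This enzyme is described as becoming fully active with putrescine after a warm preincubation that does not alter its unstimulated activity. How far an immediate measurement falls short is not known.

We will therefore hold 20–40 µM enzyme for 2 h at 37°C, in parallel with and without 4 mM putrescine. The buffer will be 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40. Substrate will be added last to start both series.

Each series will be fitted to v = kcat[E][S]/(Km + [S]), allowing for bound substrate wherever substrate is not in large excess over enzyme. We expect kcat/Km to differ about 20-fold between the series, which represents the effect of putrescine and says nothing about how much the wait contributes. The simulation will use the preincubated constants, annotated with incubation time, temperature and putrescine concentration.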